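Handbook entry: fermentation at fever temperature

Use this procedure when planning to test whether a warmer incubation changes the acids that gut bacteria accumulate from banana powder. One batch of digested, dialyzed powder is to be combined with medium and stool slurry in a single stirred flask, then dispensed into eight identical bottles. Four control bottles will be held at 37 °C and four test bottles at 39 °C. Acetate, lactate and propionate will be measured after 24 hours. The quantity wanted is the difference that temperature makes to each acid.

The customary analysis subtracts the control's final concentration from the test's, and its weakness is that it retains any difference present at the start. That matters when different foods are compared with each other or with water, because their cultures often begin with unequal acids even after dialysis. Here all eight bottles are filled from one inoculated mixture. They share a starting concentration, which cancels, so the customary analysis is right.

1. Keep the flask stirred and anaerobic while dispensing equal volumes. This gives each bottle the same share of solids, cells and dissolved acids.

2. Assign the bottles to the two temperatures at random, and move them to their incubators together. Filling order and time on the bench then favor neither group.

3. Verify both incubator temperatures and leave all bottles for the same 24 hours. Temperature should be the only systematic difference between the groups.

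4. Take 1 mL from each bottle, spin it immediately at 13,000 × g for 5 minutes at 4 °C, and store the supernatant at −80 °C. Removing and chilling the fluid promptly keeps fermentation from continuing in the sample.

5. Assay both groups in one run, in mixed order, so that instrument drift does not resemble a temperature effect.

6. For each acid, subtract the mean at 37 °C from the mean at 39 °C, and calculate a confidence interval from the replicate bottles. Correcting for a baseline would remove the same number from both means and leave this answer unchanged.

7. Describe the result as a difference in net accumulation. Warming can affect both the making and the use of an acid, and this comparison captures their balance.

Report the 24-hour difference directly as the effect of temperature on this banana culture, with no baseline correction.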